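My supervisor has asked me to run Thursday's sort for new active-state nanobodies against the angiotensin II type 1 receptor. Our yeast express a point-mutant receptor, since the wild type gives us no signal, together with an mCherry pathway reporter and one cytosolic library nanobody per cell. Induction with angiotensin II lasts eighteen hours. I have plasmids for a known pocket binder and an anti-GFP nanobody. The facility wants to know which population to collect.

My instinct says dim, since these binders sit where G protein docks. But that counts only the signaling retained per receptor. Below saturation, I must multiply it by the fold change in surface receptor, and a coexpressed stabilizer apparently helps this receptor get there. I should expect stimulated output to rise, from twofold to over tenfold, with a flat baseline. Adenosine A2A can go the opposite way, so the pocket alone tells me little.

Before Thursday, I will titrate angiotensin II with both plasmids in library format and compare background-subtracted binder-to-control ratios at zero and maximal dose. That matters because the supporting evidence is narrow and the sort is unproven on libraries.

If enhancement holds, I will request the bright tail, cut where the binder is most enriched but widened for twofold clones. An agonist-free sort for baseline cells will then remove constitutive activators. After retransformation, I want roughly doubled maxima or better and unchanged basal signal. Surface luciferase complementation, an unrelated receptor and an agonist-affinity shift will test mechanism, specificity and state preference.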